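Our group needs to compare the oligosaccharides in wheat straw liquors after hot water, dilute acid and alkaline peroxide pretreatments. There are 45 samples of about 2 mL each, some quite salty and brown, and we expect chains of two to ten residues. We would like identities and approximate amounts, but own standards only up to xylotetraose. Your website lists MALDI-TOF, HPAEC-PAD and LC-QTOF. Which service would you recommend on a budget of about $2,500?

I'd recommend HPAEC-PAD for all 45 samples, with LC-QTOF on about six representative ones, two per pretreatment. HPAEC-PAD separates this size range well and gives the most dependable amounts, while LC-QTOF helps assign the peaks your standards don't cover. Your budget allows about $55 per sample overall, so request a quote that includes cleanup and data analysis. If it comes in high, reduce LC-QTOF to one pool per pretreatment and do the cleanup yourselves.

Your standards will identify and quantify the linear chains up to xylotetraose. Longer and branched products can be reported as xylotetraose equivalents, which are good for comparing the same peak across samples but only approximate in absolute terms. Xylopentaose and xylohexaose would be worthwhile purchases. Expect LC-QTOF to give chain lengths and substituents rather than complete structures, since arabinose and xylose have the same mass.

The main limitation is that the alkaline HPAEC eluent strips acetyl and feruloyl esters, which matters most for your hot water liquors. If those substitutions are central to your comparison, make LC-QTOF the main service and run fewer samples. MALDI-TOF is the better choice for a quick, inexpensive survey of chain lengths, but it is poorly quantitative, suffers from salt and can lose the shortest chains among matrix peaks.

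Before sending, adjust the liquors to pH 5 to 6, remove residual peroxide with catalase, then centrifuge, filter and freeze them. Send about 1 mL of each, with the pretreatment chemicals listed, and keep the rest. Dilution is often enough for HPAEC-PAD, while salty, brown samples need graphitized carbon cleanup for MS. Have one liquor of each type tried first with a standard spike, because xylobiose can be lost during washing.

As a cheap cross-check, hydrolyze some retained liquor in 4% sulfuric acid at 121 °C for an hour. The increase in monosaccharides estimates total soluble oligomeric sugar. Record the original liquor volumes too, so you can compare yields per gram of straw.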